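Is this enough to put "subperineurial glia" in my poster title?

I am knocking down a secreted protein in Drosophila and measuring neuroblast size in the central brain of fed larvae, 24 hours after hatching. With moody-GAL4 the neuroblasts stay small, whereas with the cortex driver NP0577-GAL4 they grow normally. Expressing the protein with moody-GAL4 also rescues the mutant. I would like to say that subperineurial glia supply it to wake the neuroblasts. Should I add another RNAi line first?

Best answer: Find out which cells your driver hits first. In the brain at that age, moody-GAL4 is expressed in most subperineurial glia and also in almost half of the neuropil glia, meaning ensheathing glia and astrocytes. Your defect could originate in either population or both. Another RNAi line would use the same driver, and your negative cortex result does not separate the two. The evidence for those proportions is limited and relies on cell position, so check your own flies.

1. Cross each driver to UAS-histone-RFP and stain for Repo. Nuclei are much easier to score than tangled membranes. Include NP0577-GAL4, which labels some glia beyond the cortex.
2. Use your experiment's age, diet and temperature, and take stacks through entire hemispheres. Keep any ventral nerve cord counts separate.
3. Classify every Repo-positive nucleus by location and shape without looking at RFP. Subperineurial glia sit at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia along the neuropil edge.
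4. Turn RFP on. Coverage is a subtype's labeled nuclei divided by all its nuclei. Specificity is labeled nuclei of the intended subtype divided by all labeled nuclei. Expect roughly 100 glia per hemisphere, about a third of them neuropil glia, and revisit your stacks if you are far off.
5. Name all substantially labeled groups. You will probably need "required in moody-GAL4-positive cells, which here include subperineurial glia and a subset of neuropil glia."
6. For the narrower title, repeat the knockdown while protecting neuropil glia with GAL80, or use drivers that separate the groups. Verify those tools by counting too. If the neuroblasts still stay small with neuropil glia spared, you have support for a subperineurial requirement.

Your rescue cannot replace that test, because a secreted protein can work from the wrong source. Dilp-2 supplied through moody-GAL4 restores reactivation in mutants even though it normally comes from insulin-producing neurons.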